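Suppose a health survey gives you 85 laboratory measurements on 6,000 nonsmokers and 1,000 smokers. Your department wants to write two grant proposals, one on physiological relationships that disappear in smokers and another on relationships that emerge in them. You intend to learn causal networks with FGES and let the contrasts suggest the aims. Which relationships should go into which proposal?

Those aims rest on two rankings, and you should compute them differently. Many of you would begin by keeping only 1,000 nonsmokers, to be fair. But relationships that disappear are edges belonging to the large group alone. For those, bootstrapping everybody equals or outperforms balancing, measured by area under the ROC curve.

So resample each group with replacement at its own size, fit many graphs, and count. Nonsmoker edge frequency minus smoker edge frequency gives your first ranking. Remember that an apparent disappearance may just be a weak relationship that the smokers' sample misses.

Now turn the question around. For emerging relationships, balancing does as well or better on that measure, though sometimes worse on precision-recall. Keep drawing 1,000 nonsmokers without replacement, and subtract their edge frequencies from the smokers' bootstrap frequencies.

We can't yet promise this carries over to real populations with unmeasured confounders, such as diet. Rehearse both schemes on survey-like simulations at these sizes. If the pattern persists, base the first proposal on full samples and the second on balanced ones.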